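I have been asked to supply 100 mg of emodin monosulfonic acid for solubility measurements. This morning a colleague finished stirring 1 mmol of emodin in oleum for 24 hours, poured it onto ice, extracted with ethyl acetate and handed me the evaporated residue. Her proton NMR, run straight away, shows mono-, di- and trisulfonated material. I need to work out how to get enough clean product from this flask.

That spectrum is only a snapshot, because sulfonation is reversible. Out of oleum, di- and trisulfonated emodin lose all their extra groups within about three hours in acetonitrile/hexane at room temperature. No disulfonated isomer persists, so running a column now would discard future product.

I will stir the whole residue in those solvents, unneutralized, since leftover acid may drive the change. At one and three hours I will check both layers and any solid by NMR against an internal standard. Once essentially only the single monosulfonic acid remains, I will purify it.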